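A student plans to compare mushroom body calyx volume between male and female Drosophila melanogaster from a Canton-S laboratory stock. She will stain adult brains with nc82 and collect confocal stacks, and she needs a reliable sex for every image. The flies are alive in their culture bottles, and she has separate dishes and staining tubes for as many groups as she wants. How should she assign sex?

Question 1. When does sex have to be read from the brain itself?

That need arises when brains are pooled or unlabelled. In evenly stained laboratory adults with normal sex determination, the protocerebral ring, arch, lateral junction and pars intercerebralis are visibly larger in males. The first three are inspected first, because looking only at glomeruli misses the strongest evidence.

Question 2. Does this student face that problem?

She does not. Her flies are intact and the groups can stay apart throughout, so the sex of each brain will be known before it is imaged. External anatomy is faster and requires no stack. Learning the protocerebral landmarks would only recover information she already has.

Question 3. What should she do?

She should anaesthetize the flies and sort them under a stereomicroscope, recognizing males by their genitalia and the sex combs on their forelegs. She should dissect each group into its own labelled tube, stain and image both identically, and put the sex in every filename. She can then measure the calyces and compare the groups as planned.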